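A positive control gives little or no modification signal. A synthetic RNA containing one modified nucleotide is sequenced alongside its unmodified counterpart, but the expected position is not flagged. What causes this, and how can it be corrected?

Most often, the analysis is missing a signal that is there. Assuming nanopore sequencing, compare the raw current and basecalling errors of both samples within five bases of the site.

- If they differ, check for a coordinate offset, strict thresholds or a model that doesn't cover that modification and chemistry. Correct these, or use a comparative caller such as Nanocompore.
- If coverage is low, the RNA may be too short or the site too near an end. Add flanks of at least 50 nucleotides and aim for several hundred reads.
- If well-covered traces match, the modification may be subtle in that context, as m5C often is. Even m6A can be called at one site and missed at another. Check dwell time, including about 10 bases away, or rebuild the control around a site your pipeline detects in wild-type RNA. Blind spots can differ between labs, so check that site yourself first.

If nothing shows, exclude a sample mix-up and confirm incorporation by mass spectrometry.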